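Can a step meant to look after a sample spoil its measurement? I've been reading that routine desalting of immune peptides can reduce the number identified by mass spectrometry. Some peptides are lost, and polymers and detergents that come through probably stifle ionisation of the rest.

Vaccine testing has a counterpart. The preservative thimerosal rides onto the antibody plate and weakens the signal, perhaps by harming the proteins there. That assay reads backwards, so potency can be overstated. Both measurements suffer from a passenger that a clean standard lacks.

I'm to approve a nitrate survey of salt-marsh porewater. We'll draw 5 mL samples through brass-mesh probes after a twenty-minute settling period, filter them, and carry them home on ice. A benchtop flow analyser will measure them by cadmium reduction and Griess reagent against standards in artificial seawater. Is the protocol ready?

A small volume will sit against metal that my standards never meet. The probe is my helpful step, copper from the brass my passenger, and dye formation the vulnerable measurement. Unlike the vaccine result, mine would fall, suggesting nitrate-starved sediment.

Copper intakes can make estuarine analysers under-read by 20–90%, probably because thiols and chloride sustain Cu(I), which consumes the diazonium intermediate. For brass probes and transported samples this is only a suspicion, but clean standards and Cu(II) spikes can't dismiss it.

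I'll specify plastic probes with polymer filters. Before allowing brass, I'd split fresh porewater between both types, keep the twenty-minute contact and usual transport, and compare 100 × (brass/plastic − 1) with replicate scatter.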